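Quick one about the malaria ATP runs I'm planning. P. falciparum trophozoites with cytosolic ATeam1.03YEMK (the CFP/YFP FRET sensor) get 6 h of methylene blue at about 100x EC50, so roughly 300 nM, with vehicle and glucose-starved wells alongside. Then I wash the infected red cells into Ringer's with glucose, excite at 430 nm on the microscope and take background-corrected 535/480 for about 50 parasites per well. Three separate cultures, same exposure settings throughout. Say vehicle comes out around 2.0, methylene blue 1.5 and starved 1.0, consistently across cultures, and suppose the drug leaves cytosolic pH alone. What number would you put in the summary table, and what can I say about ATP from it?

The signal starts with cytosolic ATP binding the sensor. Washing into glucose could let ATP recover, particularly in starved parasites, so the reading describes the cells at imaging, and the delay should be short and matched.

Methylene blue could also alter the fluorescence directly. It absorbs mainly at 600 to 670 nm, however, and removing a quarter of the 535 nm light across a parasite would take roughly tens of millimolar dye. Quenching by proximity would need roughly millimolar levels, or specific binding. Parasites do concentrate the 300 nM dose, but much becomes colourless leuco dye or enters the digestive vacuole, away from the sensor, and washing removes the external dye. Interference of this size is unlikely.

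Finally, haemoglobin absorbs some excitation light, but that dims both channels and largely cancels in the ratio.

The table should show an emission ratio of 1.5 against 2.0 for vehicle, or 75% of vehicle, with the spread across three cultures and starved cells at 1.0. With pH unchanged, this supports lower cytosolic ATP after methylene blue. It does not mean 25% or 50% less ATP, because the response is sigmoidal and starvation is not a calibrated zero.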